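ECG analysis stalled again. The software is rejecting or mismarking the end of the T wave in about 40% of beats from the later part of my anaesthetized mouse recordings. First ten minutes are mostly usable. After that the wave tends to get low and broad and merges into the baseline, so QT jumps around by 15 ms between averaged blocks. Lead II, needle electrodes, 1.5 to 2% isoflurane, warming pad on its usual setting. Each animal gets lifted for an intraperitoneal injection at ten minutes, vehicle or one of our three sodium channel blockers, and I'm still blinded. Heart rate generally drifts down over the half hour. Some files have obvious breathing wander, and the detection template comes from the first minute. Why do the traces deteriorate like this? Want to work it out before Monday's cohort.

Your mice are most likely cooling, which slows the heart and broadens the T wave. Deepening anaesthesia adds to this, and lifting can shift the needles.

In existing files, gradual change tracking heart rate suggests cooling or depth, while a step at injection, especially in QRS amplitude, suggests electrodes. The blockers could contribute, so have a colleague check whether vehicle animals deteriorate too.

Before Monday, run one vehicle mouse with rectal feedback at 37 °C, about 1.5% isoflurane adjusted to reflexes, taped leads and warmed injectate through a preplaced intraperitoneal catheter.

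For analysis, average beats between breaths, refresh the template per block and use one T end rule throughout. If marking still fails, measure the averages by hand while blinded.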